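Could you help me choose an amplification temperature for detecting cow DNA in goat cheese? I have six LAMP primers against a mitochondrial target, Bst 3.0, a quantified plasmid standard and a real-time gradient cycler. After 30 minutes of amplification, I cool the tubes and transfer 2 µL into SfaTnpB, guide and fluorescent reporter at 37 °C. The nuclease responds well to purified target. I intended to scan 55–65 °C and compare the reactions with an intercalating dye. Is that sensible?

Yes, go ahead with that scan. LAMP may need to run unusually cool when a moderately heat-tolerant nuclease shares the heated tube, because the temperature that makes the most DNA can leave the reporter uncut. Your SfaTnpB meets the product only afterwards, at 37 °C, so you can optimise amplification on its own terms.

1. Prepare one master mix with the supplier's recommended primer, polymerase, magnesium and dye concentrations.
2. Run 55, 57, 59, 61, 63 and 65 °C in triplicate with about 1,000 target copies. Include no-template controls at every temperature.
3. Record the time to threshold. Shortlist the two temperatures that give early, consistent amplification while the controls stay flat for the full 30 minutes. If 65 °C wins, try a few degrees higher, which Bst 3.0 tolerates. Use melt curves or a gel to investigate doubtful products.
4. At the shortlisted temperatures, run a dilution series down to a few copies per microlitre. Choose the one that detects the lowest input most consistently, breaking ties by speed.
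5. Repeat that condition without the dye, which may overlap with your reporter's fluorescence. Cool the tubes and transfer 2 µL to the detection mix as usual. Carry the blanks through both stages, and include purified target as a positive control for the nuclease.
6. Fix the reading time and set a positive threshold from replicate blanks. Confirm the detection limit with about 20 replicates, looking for at least 95% positives.
7. Test extracts of pure goat cheese, sheep cheese and cheeses containing known proportions of cow's milk. Compare the calls with qPCR, and spike a few negative extracts with standard to check for inhibition.

Your main practical risk is carryover from opening amplified tubes. Make the transfers well away from the setup bench, with dedicated pipettes and filter tips.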